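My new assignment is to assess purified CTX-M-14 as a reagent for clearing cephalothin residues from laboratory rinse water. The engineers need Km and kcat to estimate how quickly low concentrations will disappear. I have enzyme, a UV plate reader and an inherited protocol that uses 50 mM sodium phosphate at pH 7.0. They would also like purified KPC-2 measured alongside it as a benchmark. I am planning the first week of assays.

At low substrate concentrations, clearance depends on kcat/Km, so anything that inflates Km will mislead the engineers. The inherited buffer does that unequally. Phosphate competitively inhibits KPC-2 with a Ki near 7 mM, and Km,app = Km(1 + [phosphate]/Ki) predicts up to about eightfold inflation at 50 mM. For CTX-M-14, with a Ki around 40 mM, I expect roughly twofold. The comparison would be distorted while every curve looked normal.

HEPES also inhibits CTX-M-14, with a Ki around 60 mM, so I must keep it dilute and test each enzyme directly.

1. I will make 500 mL of starting buffer from 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, bringing it to pH 7.0 with NaOH at the assay temperature.
2. I will dilute or exchange the stocks so that they add less than 0.5 mM phosphate.
3. I will prepare HEPES and phosphate at 10, 25, 50 and 100 mM, all at pH 7.0.
4. Because salt changes rates, I will calculate I = ½Σcz² from every ion's concentration and charge, counterions included, and add NaCl until all the mixtures match.
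5. I will measure replicated cephalothin saturation curves for both enzymes in each mixture.
6. For each enzyme and buffer, I will fit globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration, then compare against mixed inhibition using an extra-sum-of-squares F-test.
7. I will inspect the separate fits for rising Km with steady kcat, and choose a working concentration well below Ki. Even 10 mM HEPES should raise the CTX-M-14 Km by around a sixth, which I will note.

My report will give buffer, concentration and salt beside each constant. Since the size of the effect depends on conditions, I will also check rates in the actual rinse water before anyone relies on the estimate.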